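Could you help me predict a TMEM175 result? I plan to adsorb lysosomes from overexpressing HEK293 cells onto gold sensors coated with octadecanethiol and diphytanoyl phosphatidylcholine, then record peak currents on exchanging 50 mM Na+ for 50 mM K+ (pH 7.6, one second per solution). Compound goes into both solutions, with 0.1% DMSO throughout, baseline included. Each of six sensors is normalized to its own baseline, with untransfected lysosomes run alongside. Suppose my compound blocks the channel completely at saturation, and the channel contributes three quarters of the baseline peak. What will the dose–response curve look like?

Let's start with what the sensor sees. Swapping Na+ for K+ drives potassium into the adsorbed lysosomes, and we record the charging as a transient. The peak comes early, before much opposing voltage builds, so it should roughly track open channels. The remaining quarter comes from other pathways and ion interactions with the membranes.

Could the compound create its own signal? It is in both solutions and DMSO is constant, so neither jumps during the exchange. A lipophilic compound could still alter the membranes at high concentration, but it would need to change the background substantially to distort a 75-point drop. The untransfected sensors should reveal that, provided we compare raw currents and allow for some endogenous TMEM175.

Could rundown mimic block? Adsorbed membranes usually tolerate many exchanges, and a few percent of drift would barely move the curve. A vehicle-only series would confirm this.

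So against log concentration, we expect a falling sigmoid from 100% to a plateau near 25% of baseline. The apparent IC50 lies at about 62.5%, and simple one-site block gives a Hill slope near one. We should fit the bottom freely, because that residual quarter is background remaining after complete block.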